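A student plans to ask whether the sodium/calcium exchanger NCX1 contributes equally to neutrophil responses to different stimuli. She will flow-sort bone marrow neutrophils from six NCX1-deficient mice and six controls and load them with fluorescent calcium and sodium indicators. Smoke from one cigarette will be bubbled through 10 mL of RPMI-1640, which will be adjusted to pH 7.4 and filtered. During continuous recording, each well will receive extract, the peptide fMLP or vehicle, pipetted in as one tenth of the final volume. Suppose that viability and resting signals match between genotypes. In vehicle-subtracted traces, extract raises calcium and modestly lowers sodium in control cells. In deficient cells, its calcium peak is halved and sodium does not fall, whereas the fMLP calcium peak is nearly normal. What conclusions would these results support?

NCX1 exchanges three sodium ions for one calcium ion and can run in either direction. In forward mode it removes calcium and admits sodium, so losing it should tend to enlarge or prolong a calcium signal. In reverse mode it admits calcium and expels sodium, so losing it should reduce both the calcium rise and the sodium fall. The response to extract fits the second pattern.

Smoke extract is coloured and fluorescent, which raises the question of an optical artefact that vehicle subtraction would not remove. However, both genotypes receive the same extract at the same dilution and start from matching signals. Added fluorescence or quenching would affect both alike, and would not halve the calcium peak and abolish the sodium fall in only one.

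Matching viability and resting signals argue against the deficient cells simply being unhealthy. Their nearly normal fMLP peak also shows that they can generate and report a calcium response, as expected for a stimulus that acts initially through IP3-mediated release from stores.

The results would therefore support a stimulus-dependent role for NCX1. It is needed for about half of the measured calcium peak evoked by smoke extract, most plausibly through reverse-mode exchange, with the remainder independent of NCX1. It contributes little to the peak evoked by fMLP under these conditions.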